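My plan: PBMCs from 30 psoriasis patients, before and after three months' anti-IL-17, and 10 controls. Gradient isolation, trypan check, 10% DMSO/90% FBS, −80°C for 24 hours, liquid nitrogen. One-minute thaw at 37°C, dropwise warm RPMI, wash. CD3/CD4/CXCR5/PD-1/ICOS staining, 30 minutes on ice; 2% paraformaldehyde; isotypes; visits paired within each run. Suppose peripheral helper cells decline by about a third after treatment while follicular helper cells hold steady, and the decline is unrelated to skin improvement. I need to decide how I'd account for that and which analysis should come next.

Both subsets are scarce and the panel has no viability dye, so could cells dying after the thaw produce this? They can bind antibody non-specifically and shift small percentages. To create a one-third decline across 30 pairs, though, the damage would have to differ consistently between visits. Both visits get the same freezing and are thawed and stained together, and three extra months in liquid nitrogen makes little difference. The steady follicular helper cells, measured in the same tubes, also argue against a general staining distortion. Freezing may add scatter or shift both visits, but it is a poor explanation for the change.

Biologically, blocking IL-17 dampens tissue inflammation, which could reduce the generation or recirculation of CXCR5-negative, PD-1-high cells while leaving the follicular compartment alone. The missing link to skin improvement fits a treatment effect running alongside clearance. It is weak evidence of independence, however: most patients are likely to improve substantially, narrowing the range, and with 30 people a correlation near zero has a 95% interval of roughly ±0.35.

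I would therefore report a selective fall in circulating peripheral helper cell frequency accompanying treatment, with no evidence that it tracks skin response. The next analysis is a paired comparison of the ICOS-positive and ICOS-negative fractions of each subset, as percentages of CD4 T cells, set against the 10 controls. That will show whether treatment mainly removes an activated excess and returns patients towards normal.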